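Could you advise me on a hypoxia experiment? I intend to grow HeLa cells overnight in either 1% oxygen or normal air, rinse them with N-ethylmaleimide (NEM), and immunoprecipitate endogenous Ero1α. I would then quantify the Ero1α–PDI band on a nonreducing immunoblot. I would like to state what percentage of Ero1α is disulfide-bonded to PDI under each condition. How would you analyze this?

Put "at least" before each percentage. Purified 1:1 Ero1α–PDI runs only about one-sixth linked after NEM, against roughly nine-tenths when PDI's resolving Cys400 is replaced by alanine. That is a reason to check whether NEM misses bonds in your cells. Run equal portions reduced, with protein standards, and compare the PDI-to-Ero1α ratio with linkage. If the gap is large, add a C400A comparison where feasible. Neither comparison measures endogenous bonding, and two minimums cannot establish a change in it. Present any hypoxia effect as a change in recovered linked complex, with the ratios alongside.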